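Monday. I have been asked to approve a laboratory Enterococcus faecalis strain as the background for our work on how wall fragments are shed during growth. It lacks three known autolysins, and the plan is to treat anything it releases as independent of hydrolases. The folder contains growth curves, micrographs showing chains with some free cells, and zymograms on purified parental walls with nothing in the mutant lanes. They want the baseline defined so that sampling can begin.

That baseline depends on what the empty lanes mean. A band needs wall material to leave the gel, and a well cross-linked wall probably stays put after a few cuts. Those free cells make me suspect that something is still cutting.

What I need most is a weaker substrate in the same background, so I will request the ΔponA ΔpbpF ΔpbpZ derivative, which lacks the class A penicillin-binding proteins. Grabbing another isolate would be quicker, but its walls might be digested even less.

I will harvest near OD600 0.3, wash and autoclave, then strip half with trichloroacetic acid and rewash. I need both halves because losing wall polymers can kill or improve activity. Each goes into its own gel at 0.2% weight/volume. I will load extracts and supernatants, renature for 72 hours and stain with methylene blue.

The precedent is only one enzyme, and preparation could contribute, so I will treat parental cells identically.

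A band would rule out calling this strain hydrolase-free. Even without one, I can only label the baseline "lacking three known autolysins".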